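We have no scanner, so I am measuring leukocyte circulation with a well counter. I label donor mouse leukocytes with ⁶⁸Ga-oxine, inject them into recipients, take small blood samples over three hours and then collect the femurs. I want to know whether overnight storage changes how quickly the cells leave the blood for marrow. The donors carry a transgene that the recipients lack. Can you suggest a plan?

Give the recipients deferiprone. A counter cannot distinguish gallium in cells from gallium released into plasma or deposited in bone. If storage kills more cells, the extra free metal could look like longer circulation or better homing. A killed-cell control would flag that without clearing it.

Gavage 26 mg/kg 30 minutes before injecting the cells. Deferiprone suits gallium better than deferoxamine, which is the choice for zirconium. The schedule is three doses daily until measurements end, so your short run needs only the first.

Include unchelated recipients for both fresh and stored cells, and measure residual background using free gallium with and without the drug. Confirm that live cells hold their label equally in deferiprone and buffer for three hours, using lysed cells as the release control.

The evidence is thin, so check blood by transgene qPCR. Percent injected dose per gram equals 100 × cells per gram ÷ cells injected, and the areas under the two curves should nearly match. Finally, count marrow separately from bone.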